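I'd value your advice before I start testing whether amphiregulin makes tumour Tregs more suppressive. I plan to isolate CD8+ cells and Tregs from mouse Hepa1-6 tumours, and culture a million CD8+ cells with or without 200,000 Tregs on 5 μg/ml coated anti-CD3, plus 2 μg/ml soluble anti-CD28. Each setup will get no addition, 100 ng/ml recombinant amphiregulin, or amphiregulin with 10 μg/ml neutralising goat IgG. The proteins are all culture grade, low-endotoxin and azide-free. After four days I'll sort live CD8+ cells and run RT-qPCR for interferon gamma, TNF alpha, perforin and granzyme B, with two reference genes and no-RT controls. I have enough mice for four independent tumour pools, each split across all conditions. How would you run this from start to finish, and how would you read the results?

Goat IgG could affect T cells through contaminants or Fc receptors. However, low-endotoxin, azide-free protein at 10 μg/ml should do little in purified cultures with few myeloid cells. To mimic neutralisation, it would have to counteract suppression specifically, since the CD8-only wells expose direct effects. That is unlikely, although normal goat IgG is an inexpensive addition.

Isolation reagents matter too. Dispase can strip CD4 and CD8, Foxp3 staining requires fixation, and some CD25 antibodies block IL-2 binding. Gentle collagenase/DNase digestion and live sorting with a non-blocking CD25 clone such as 7D4 avoid these problems.

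The design can proceed as planned. Each pool must supply six million CD8+ cells and 600,000 CD4+CD25-high cells, with a spare aliquot checked for Foxp3. Coat wells overnight with anti-CD3, wash, and preincubate amphiregulin with its antibody for about an hour. Plate all six conditions with anti-CD28 in equal volumes. On day four, count and sort live CD8+CD4-negative cells into lysis buffer, treat the RNA with DNase, and normalise each transcript to both reference genes.

Within each pool and treatment, divide expression with Tregs by expression without them, then compare the log ratios across the four paired pools. A ratio that falls with amphiregulin and recovers with antibody supports enhanced Treg-mediated suppression of effector transcripts. An equal proportional fall with and without Tregs indicates a direct CD8 effect. Recovery beyond the untreated level suggests endogenous amphiregulin, while unchanged ratios indicate no added effect, provided baseline suppression is measurable and not already maximal.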